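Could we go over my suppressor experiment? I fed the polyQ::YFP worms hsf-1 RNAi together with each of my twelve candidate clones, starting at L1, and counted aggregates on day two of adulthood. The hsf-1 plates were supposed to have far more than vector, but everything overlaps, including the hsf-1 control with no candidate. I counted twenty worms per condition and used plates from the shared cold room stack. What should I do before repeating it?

Get the hsf-1 control working alone first, because until it does, the candidates are untested. My first suspect is old or missing IPTG in the shared plates, followed by dilution of hsf-1 in the mixtures. If a clone barely reaches the knockdown needed for a phenotype, even modest dilution can remove nearly the whole effect.

Compare vector, undiluted hsf-1, hsf-1 mixed 3:1 and 1:1 with vector at matched density, and unc-22 on shared plates and fresh 1 mM IPTG plates.

- If unc-22 works only on fresh plates, pour your own.
- If hsf-1 works undiluted but fails at 1:1, use 3:1 if that works, though it weakens candidate knockdown, or feed undiluted candidates in the hsf-1(sy441) background.
- If unc-22 works but hsf-1 never does, sequence the clone.

Count blind from L4 through day three, since Q40 may already be near its plateau by day two, while Q35 may barely have started. Twenty worms should reveal a large effect, but use about thirty in three independent runs for partial suppression.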